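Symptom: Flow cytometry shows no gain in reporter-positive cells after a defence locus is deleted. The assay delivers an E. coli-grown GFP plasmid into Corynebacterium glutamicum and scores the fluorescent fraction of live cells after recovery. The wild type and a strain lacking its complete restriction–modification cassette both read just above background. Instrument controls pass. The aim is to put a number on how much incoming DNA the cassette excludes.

The usual calculation divides the deletion strain's positive fraction by the wild type's, which fails if the deletion changes other barriers. Without the methyltransferase, a previously repressed Type IV nuclease may destroy methylated reporter DNA. Cells stay dark whichever enzyme cuts the plasmid. The frequency of this exchange across strains is unknown, so test for it.

1. Disable the endonuclease while keeping methylation. Using reporter with unprotected sites, divide this strain's background-corrected positive fraction by the wild type's. Report that as fold restriction, with intervals calculated on logs. If the wild type is indistinguishable from background, give a lower bound.
2. Run all three strains with equal amounts of reporter purified from E. coli, the wild type and the cassette deletion. Wild-type DNA should bring the ratio near one. A deletion strain that strongly favours its own DNA over wild-type DNA suggests methylation-dependent restriction.
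3. Grow the deletion strain with a methyltransferase construct or empty vector before delivery. Renewed repression should raise the signal only with methylated reporter.

If the two mutants match across sources, your original calculation was adequate.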